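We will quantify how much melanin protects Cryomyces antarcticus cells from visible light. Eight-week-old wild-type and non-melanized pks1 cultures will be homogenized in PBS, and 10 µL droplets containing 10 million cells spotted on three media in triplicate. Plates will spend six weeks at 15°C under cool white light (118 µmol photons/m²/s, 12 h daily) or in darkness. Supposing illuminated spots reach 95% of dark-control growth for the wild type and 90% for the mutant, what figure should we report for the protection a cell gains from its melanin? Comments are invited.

Let's start with what a spot assay assumes. It works well for dilute yeast or bacteria, which begin as a thin scatter of separate, translucent cells, all receiving the stated light dose. Cryomyces has large, thick-walled cells that stay in clumps, and the wild type is nearly black.

Now we size up our spot. A 10 µL droplet covers roughly 20 to 30 mm². Ten million cells, each roughly 6 to 10 µm across, have a combined cross-section of about 300 to 800 mm². We therefore start with something like ten to forty layers. For shading to be negligible, we would need about one or fewer.

In the wild type, the top few layers will absorb much of the light, leaving the cells beneath, next to the nutrients, growing in near darkness. The mutant pile scatters light too, but lets more through. So our strains receive different doses, and much of each spot is sheltered. Buried cells could hide serious damage at the surface, shrinking the apparent benefit, while melanin in overlying cells could give the wild type an advantage that an isolated cell wouldn't have. Dark controls and three media can't separate these effects.

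We should report no per-cell protection figure from this design. The five percentage point gap, if reproducible, describes dense spots only, and supports neither "5% protection" nor "melanin halves the damage". To get the cellular figure, we should spread well-dispersed cells sparsely, check clumping by microscope, and compare each strain's light-to-dark colony formation and early microcolony growth, ideally at several intensities.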